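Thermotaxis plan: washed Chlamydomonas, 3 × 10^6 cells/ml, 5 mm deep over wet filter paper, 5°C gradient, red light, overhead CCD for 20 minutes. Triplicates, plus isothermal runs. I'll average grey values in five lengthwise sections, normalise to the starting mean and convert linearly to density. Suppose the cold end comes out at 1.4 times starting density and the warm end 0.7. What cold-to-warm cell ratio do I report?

The arithmetic gives me 1.4 divided by 0.7, or 2, so I want to know whether the image tracks cell number well enough to support that. Cells darken the paper roughly exponentially with density, and a linear conversion would fail if the suspension were nearly opaque. At roughly 1–2 pg of chlorophyll per cell, I have 3–6 µg/ml. Light travels down and back through about 1 cm, giving an absorbance of perhaps 0.1–0.3, depending on the red wavelength. That leaves 50–80% of the light, well short of saturation.

How much does the remaining curvature matter? If my line is calibrated around the starting density, an absorbance of 0.25 turns readings of 1.4 and 0.7 into about 1.45 and 0.72, and the ratio stays at 2. If it is instead anchored on cell-free paper and the starting suspension, the true ratio could be roughly 2.2–2.6. That would be a modest underestimate. The conversion does need a negative slope and a background offset, since raw grey values are not proportional to density.

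I also wonder whether the cells have time to move. Swimming at roughly 100 µm/s covers 12 cm in 20 minutes, so a partial bias can redistribute them over centimetres. Convection could compete, however. Assuming a chamber about 10 cm long, this depth and gradient could drive flow of the order of 100 µm/s, which isothermal runs would not reproduce. That bears on why cells accumulate, and could be tested in a shallower layer, but it does not change how many are at each end.

I would report a cold-to-warm ratio of about 2, as an optical estimate for the two end sections at 20 minutes. A short dilution series over the same wet paper would confirm the conversion before I quoted it more precisely.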